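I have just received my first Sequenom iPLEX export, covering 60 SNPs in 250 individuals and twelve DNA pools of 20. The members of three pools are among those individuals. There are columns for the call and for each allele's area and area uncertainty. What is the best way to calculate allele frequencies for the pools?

A quick ratio of raw areas could report alleles that your pools do not contain. Empty peak positions often pick up some area, probably noise, and homozygotes can read well away from 0 and 1.

Start by subtracting in every sample: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can make homozygote clusters much narrower while leaving heterozygotes almost in place. Exclude assays where x + y falls short of about 3, replace remaining negatives with zero, and use p = atan2(y, x)/(π/2) in radians.

At each SNP, average p separately over your called AA, AB and BB individuals. Let those averages stand for frequencies 0, 0.5 and 1, interpolate each pool linearly between them, and clamp at the extremes. Adjusting for heterozygote imbalance alone would leave the endpoints wrong.

The evidence for subtraction is thin, so graph sqrt(x² + y²) against p with and without it. Also test your three known pools against their members, paying attention to rare alleles, whose small peaks could disappear.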